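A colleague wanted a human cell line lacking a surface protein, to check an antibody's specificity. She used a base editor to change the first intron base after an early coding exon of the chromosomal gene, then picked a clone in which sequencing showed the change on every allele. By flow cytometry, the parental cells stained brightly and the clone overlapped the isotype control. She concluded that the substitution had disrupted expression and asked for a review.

Her reading is reasonable, and the design needs no second mutation.

A single donor substitution is a poor off switch in a transfected, intron-split fluorescent reporter with consensus flanks. There, strong U1 pairing and many plasmid copies probably allow enough splicing to leave a large positive population, so darkness takes both donor bases or one donor base plus a flank.

She edited a chromosomal gene, expressed from its own promoter at its ordinary copy number. There is no excess of plasmid templates to turn residual splicing into a strong signal, and the reporter rule should not be carried over. In natural genes, losing the first intron base usually disrupts normal splicing severely, which fits her staining.

She should continue with the usual knockout checks. These are to stain parent and clone together with identical settings, run RT-PCR across the affected exon to look for skipping, intron retention or a cryptic donor, and confirm the loss in an independent clone. If no transcript is likely to preserve the protein, the line is a suitable negative control for her antibody.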